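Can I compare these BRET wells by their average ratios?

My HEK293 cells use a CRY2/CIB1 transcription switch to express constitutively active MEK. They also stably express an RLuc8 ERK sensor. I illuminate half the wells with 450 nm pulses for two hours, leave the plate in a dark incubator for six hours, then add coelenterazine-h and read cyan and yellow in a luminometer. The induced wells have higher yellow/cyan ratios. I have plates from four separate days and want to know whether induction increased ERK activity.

These readings arise when RLuc8 oxidizes coelenterazine-h and either emits cyan light or passes energy to the yellow acceptor. Phosphorylation changes the sensor's shape and hence the share transferred. Dividing yellow by cyan largely removes differences in cell number and sensor abundance.

That interpretation can fail when cells are read just after exposure to light near 440 nm. The luciferase reaction dims temporarily, pushing the ratio upward for about two minutes at most. This is why live CRY2 recordings are better started with a brief 490 nm pulse.

Your illumination ends six hours before substrate goes in, and a luminescence reading uses no excitation light. That short-lived effect has no opportunity to influence your measurement. Keep your 450 nm protocol and compare the ratios as you intended.

1. Subtract each channel's background, using wells containing medium and substrate but no sensor.
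2. Confirm that both signals are comfortably above background and within the detector's linear range. Use readings taken at matching times after substrate addition.
3. Calculate yellow divided by cyan for every well.
4. Average the induced wells and the uninduced wells separately within each plate. Wells on one plate are technical replicates, so your sample size is the four days.
5. For each day, calculate d as the induced mean minus the uninduced mean.
6. Report the average d with its 95% confidence interval. With four days, this is mean(d) ± 3.18 × s/2, where s is the standard deviation of the differences. A paired t-test is the corresponding test.
7. Plot all four pairs so readers can see how consistent the change is.

Assuming your sensor's ratio rises on phosphorylation, an interval lying above zero supports the ordinary conclusion that your induction protocol increased ERK activity at the time you measured it.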